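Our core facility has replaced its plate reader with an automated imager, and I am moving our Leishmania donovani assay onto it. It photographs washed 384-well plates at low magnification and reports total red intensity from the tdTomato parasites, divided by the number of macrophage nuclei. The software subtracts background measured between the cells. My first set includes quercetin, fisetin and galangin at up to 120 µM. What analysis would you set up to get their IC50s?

Base those IC50s on counted amastigotes. All three compounds are flavonol aglycones, which can add red signal to macrophage cultures at tens of micromolar despite washing. An imager summing intensity credits that light to parasites just as a plate reader does, understating potency. The likely source is cell-associated compound, which subtraction between cells would miss.

Run the same infections and doses on chamber slides. Fix, apply Diff-Quik, and examine 200–500 macrophages per culture under oil. For each culture, multiply percent infected by mean amastigotes per infected cell. Convert this index to inhibition with 100 × (1 − treated index/vehicle index), then fit a nonlinear dose-response curve.

Little is known about thresholds on different optics, so image washed, uninfected cells at every dose with unchanged settings. Exclude intensities wherever these exceed vehicle variation or infected wells gain signal with dose. Fit what remains only if it spans 50% inhibition.

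Check that imaging and counting agree for miltefosine, though this tests only the reporter. Also report CC50/IC50 from a toxicity assay of equal duration.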